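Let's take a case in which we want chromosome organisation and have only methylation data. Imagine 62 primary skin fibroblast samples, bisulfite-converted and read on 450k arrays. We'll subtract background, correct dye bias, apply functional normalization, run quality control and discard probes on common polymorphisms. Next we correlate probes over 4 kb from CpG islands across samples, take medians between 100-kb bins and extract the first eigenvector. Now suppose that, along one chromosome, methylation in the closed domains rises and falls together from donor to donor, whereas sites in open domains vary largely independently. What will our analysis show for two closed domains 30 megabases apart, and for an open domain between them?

The correlation between two bins depends on whether their methylation moves together across donors, and their separation never enters the calculation. Under your premise, most probe pairs linking the two closed domains will correlate positively, giving a positive median. Pairs involving the open domain will scatter around zero. The closed bins therefore form one coherent block, which the first eigenvector should capture.

If the map came out wrong despite clean quality control, I would look first at what created the variation between samples. A residual chip or conversion effect can correlate distant probes while every array passes. To displace your pattern, however, it would need to be stronger than the shared variation in closed domains and affect a different set of bins. That is unlikely after these corrections, particularly with medians damping aberrant probes. Conversely, normalization could erase the signal, but functional normalization removes variation predicted by control probes, so the donor biology would have to be closely confounded with technical factors. Nothing here suggests that.

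The other step that quality control cannot see is turning the eigenvector into labels. Its overall sign is arbitrary, and without centring, open bins may sit near zero instead of taking the opposite sign. Neither changes which bins group together. Use the usual centring, and orient the vector so that bins with higher average correlation are called closed.

You should see the two closed domains correlated with each other despite the 30 megabases between them, producing an off-diagonal patch in the matrix and eigenvector values of the same sign. The open domain will correlate weakly with both, and only weakly within itself, and will fall on the opposite side of the centred eigenvector without needing to be anticorrelated. The track will read closed, open, closed, with the least certain calls at boundaries and in bins with few probes.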